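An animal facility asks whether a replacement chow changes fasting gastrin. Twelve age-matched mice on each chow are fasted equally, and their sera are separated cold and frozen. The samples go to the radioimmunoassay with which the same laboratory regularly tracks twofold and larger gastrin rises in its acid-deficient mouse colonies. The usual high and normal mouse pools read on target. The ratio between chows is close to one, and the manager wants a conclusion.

The standard analysis compares log concentrations and takes a null result at face value, which misleads if the assay cannot detect raised mouse gastrin. That can happen with a human ELISA, even one already published for mice, though the evidence is confined to a single kit. With an untested kit of that sort, one adds sera from known hypergastrinaemic mice to the spike and dilution checks, and adopts a mouse-validated radioimmunoassay if they fail to stand apart from normal sera.

This laboratory's assay, however, regularly detects both modest and large rises in mice under the same conditions. Its ability to measure the hormone is established, and the two pools confirm that this run performed properly. No extra control animals or second assay are needed.

Proceed with the standard analysis. Compute exp(mean ln new chow − mean ln old chow), and back-transform the Welch confidence limits from the log scale. If they span one, tell the manager that no difference was detected at this age, giving the limits as the range of changes consistent with the measurements.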